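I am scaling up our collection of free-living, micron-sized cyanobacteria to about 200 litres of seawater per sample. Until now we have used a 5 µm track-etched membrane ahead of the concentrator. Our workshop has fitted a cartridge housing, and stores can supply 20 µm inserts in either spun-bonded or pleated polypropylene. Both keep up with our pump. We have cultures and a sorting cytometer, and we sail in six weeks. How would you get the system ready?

Keeping up with the pump tells you that water passes, but you also need to know that cells do. Either insert could cost you roughly 40% of your cyanobacteria. Unlike your membrane, with its distinct holes, both are mats of fibres in which very small cells can lodge. Folding the mat into pleats does not cure this, and the number on the label refers only to the large particles it stops.

This week, obtain some 35 µm pleated polypropylene inserts. At that much coarser rating you can reasonably hope for the nearly complete recovery that a 5 µm membrane allows. Hold off on a large order, because experience with this choice is slight and products differ.

Next, prepare a dilute culture in seawater medium. Send it through the assembled system at your shipboard pumping rate, in replicate for each insert you are considering. Give your old membrane the same treatment so that you have a benchmark.

For every run, take cytometer counts and volumes at the start and the end. Multiply the final concentration by the final volume, then divide by the starting concentration times the starting volume. This is your recovery. Now divide each insert's recovery by the membrane's, so that the insert is not blamed for cells left in the concentrator. Keep an insert that scores about one, and move up in rating if none comes close.

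Before sailing, do the comparison again on 200 litres of real seawater. Debris collects during a long run and may alter retention. If the result holds, buy your stock.

At sea, rely on the sorter for purity, since the coarse insert will let more large plankton through and gives no clean size cut. Do not assume this advice extends to bigger cells, attached cells or woven screens.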